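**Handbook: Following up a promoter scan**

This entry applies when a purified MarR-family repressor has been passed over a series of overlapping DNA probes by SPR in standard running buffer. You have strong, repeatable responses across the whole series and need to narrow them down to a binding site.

Most people first try less protein, more salt or competitor. None of these breaks disulfides, so test oxidation beforehand.

1. Look for cysteines, because just one per monomer can link dimers into heavy assemblies that may conceal specificity.
2. If any are present, pre-reduce the protein and rerun with fresh 1 mM DTT in running and sample buffers. Change nothing else, so the comparison isolates reduction.
3. If only a few probes remain positive, map those, since oxidation probably masked them.
4. Start future cysteine-containing proteins in DTT as a precaution, although how often this happens is unknown.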